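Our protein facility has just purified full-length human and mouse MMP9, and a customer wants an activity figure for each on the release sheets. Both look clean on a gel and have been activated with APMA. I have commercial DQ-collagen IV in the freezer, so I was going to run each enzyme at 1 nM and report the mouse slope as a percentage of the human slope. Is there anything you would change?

Switch to a quenched peptide that both enzymes cleave. Your DQ-collagen IV is human, and at 1 nM you should expect a rising human trace but a blank-level mouse trace, which could make you reject a good batch. Use 20 µM of a sensitive peptide, with dilutions around 0.06 nM human and 0.15 nM mouse enzyme. Where initial rates scale with enzyme, report (sample slope − blank slope) / enzyme concentration, and name the substrate. The mouse failure on collagen is only sparsely documented, so confirm it with both batches side by side before warning the customer.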